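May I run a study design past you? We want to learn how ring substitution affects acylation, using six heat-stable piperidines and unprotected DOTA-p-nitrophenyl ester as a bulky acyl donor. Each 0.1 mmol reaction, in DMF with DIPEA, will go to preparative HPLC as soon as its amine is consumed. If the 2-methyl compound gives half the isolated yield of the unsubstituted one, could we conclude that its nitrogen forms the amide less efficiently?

You want to explain events at one bond using a number that depends on the state of the entire molecule. Isolated yield excludes anything that formed the right bond but differs elsewhere. Unless that excluded fraction is constant, it can create a trend or conceal one.

For these conjugates, the difference can lie on the chelator, which may carry one to three extra p-nitrophenyl groups. Such molecules have your amide, yet they elute later and would miss the product pool. Their origin is unsettled, so you can't assume equal proportions in six reactions stopped at different times. Each affected yield would be too low, and you could blame the methyl group for a loss at the workup.

Fortunately the extra groups come off with heat. When each amine is spent, examine the LC-MS for its conjugate and for three further masses at intervals of 121.02. If any reaction shows them, give all six the same finish, stirring at 70 °C for 3 hours before removing solvent or adding acid. Reanalyse cooled samples, and extend the heating with hourly checks where adducts survive, stopping if anything degrades. Purify and compare yields once the adducts have been converted into product.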